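Can cells receive every intended stimulus and still lack something? Mouse B cells told to switch antibody class produce fewer IgE-positive cells if serum is briefly withdrawn, because its glucocorticoid hormones go with it. Switching to another class, IgG1, looks reassuringly normal.

Likewise, mouse pups separated from their mothers and weaned onto recovery gel are light and have raised stress hormone, while those given moist chow stay near normal. The gel possibly malnourishes them. Each routine seems to provide enough, so the deficit is blamed elsewhere.

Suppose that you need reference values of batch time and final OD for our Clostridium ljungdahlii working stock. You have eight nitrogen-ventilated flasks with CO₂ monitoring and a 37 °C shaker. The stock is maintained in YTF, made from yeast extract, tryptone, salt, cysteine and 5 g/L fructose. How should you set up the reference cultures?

A maintenance recipe proves only that cells can grow in it. Any ingredient that runs out early will cap the values you record. Here YTF is the gel diet, and complete sugar use reassures as falsely as normal IgG1. Your reference would show about 40% too little biomass and twice the necessary time.

The shortage in standard YTF is known to be iron, although acidification is easily blamed. Proceed as follows.

1. Prepare duplicate flasks with 0, 5, 10 and 20 µM added iron(II). The highest dose is 5.6 mg/L iron(II) sulfate heptahydrate.
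2. Inoculate all eight from one preculture.
3. Measure fructose whenever the CO₂ rate flattens. A plateau with sugar remaining should come later as iron increases.
4. Take reference values from flasks whose rate rises until the sugar is gone. At 20 µM, expect roughly OD 2 in a day.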